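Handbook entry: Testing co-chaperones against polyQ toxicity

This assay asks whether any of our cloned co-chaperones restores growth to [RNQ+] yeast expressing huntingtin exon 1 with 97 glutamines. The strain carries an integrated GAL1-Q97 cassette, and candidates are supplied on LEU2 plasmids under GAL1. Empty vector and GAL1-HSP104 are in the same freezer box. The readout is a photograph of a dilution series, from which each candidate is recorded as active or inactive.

The candidate and Q97 share an inducer, so the candidate has no head start. Q97 aggregates in most cells within hours, and cells placed straight onto galactose agar may give only scattered colonies, even with Hsp104. An overnight galactose preculture can turn this into even growth, probably because Rnq1 seeds are gradually lost and protected cells multiply.

1. Transform all plasmids freshly into one [RNQ+] stock. Old suppressor strains may already have lost seeds and look misleadingly resistant.
2. Grow independent transformants, including both controls, in selective lactate at 30°C. Handle them alike, since culture history affects resistance.
3. Transfer part of each culture to selective 2% galactose overnight, keeping the rest in lactate. This step matters most, because it gives slow suppression time to show.
4. Equalize densities and spot tenfold dilutions of both sets on selective galactose and glucose. The lactate set tests immediate protection.
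5. Score activity mainly in the preinduced set, requiring reproducible, uniform growth above preinduced empty vector. Do not demand matching glucose spots, because some cells die during induction.
6. Count isolated colonies in the lactate set. If they recur with a candidate and not with vector, they support suppression and should not be written off as escapers.
7. Retransform hits and verify Q97 expression, since preculture can also enrich unrelated resistant cells.
8. Compare Rnq1 in supernatant and pellet. Also express the candidate without Q97 and compare soluble Rnq1 with vector after one and seven days. Seed loss counts as a mechanism, but does not demonstrate protection of cells that keep the prion.

Support for this procedure is qualitative and covers few genes. Try both routes with the controls first, adjusting induction until Hsp104 grows evenly and vector remains inhibited. Avoid prolonged passaging, which can raise soluble Rnq1 even in controls.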